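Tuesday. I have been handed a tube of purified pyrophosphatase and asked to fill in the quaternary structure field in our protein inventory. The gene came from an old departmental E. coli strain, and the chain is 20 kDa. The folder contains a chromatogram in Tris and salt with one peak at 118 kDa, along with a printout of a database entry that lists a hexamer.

If I typed "hexamer" now, I would be recording a hydrodynamic size as though it were a weight. An elongated tetramer, a compact octamer or a rapidly exchanging mixture might all elute there. The database describes someone else's sample, so it cannot settle this.

I need our clone's actual sequence first, since even laboratory strains differ and one cysteine can change how subunits assemble. I will also run neighbouring gels with and without reductant. If a 40 kDa band shows up only without it, I will compare native masses with and without DTT.

Then I need real masses. I will exchange into volatile buffer for native mass spectrometry at 0.5, 5 and 30 µM, and cross-check by multi-angle light scattering at overlapping concentrations. Mass photometry would overlook free 20 kDa chains. Repeating the measurements some time after dilution will help me distinguish slow exchange from trapped species.

It may well prove a plain hexamer. I will enter whatever I find with its sequence, concentration, buffer and redox state. Today's entry is "apparent mass 118 kDa, stoichiometry provisional".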